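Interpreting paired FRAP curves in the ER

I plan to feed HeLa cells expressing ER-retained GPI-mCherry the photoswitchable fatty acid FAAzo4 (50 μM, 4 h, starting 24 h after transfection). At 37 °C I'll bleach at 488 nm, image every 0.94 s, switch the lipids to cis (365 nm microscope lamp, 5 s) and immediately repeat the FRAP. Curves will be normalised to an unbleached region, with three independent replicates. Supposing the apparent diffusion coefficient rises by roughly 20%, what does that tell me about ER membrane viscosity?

Let's follow what each component does besides its intended job. FAAzo4 is built into cellular lipids and may change the ER's composition, but that loading, like any carrier solvent and the reporter's retention mechanism, is the same in both halves of our pair. What changes between curves is the light the cell has received.

We start with the ultraviolet pulse. Could it warm or damage the membrane enough to speed diffusion by 20%? We would need roughly five degrees or more of sustained warming, whereas a cell absorbs very little lamp light and sheds heat to the medium almost at once. Photodamage is possible, but 365 nm is weakly absorbed by proteins and native lipids, and azobenzenes mostly spend the energy on isomerisation. Crosslinking or ER fragmentation would also tend to slow recovery. Five seconds is unlikely to produce our increase that way.

Next we take the 488 nm bleach, which also drives cis azobenzene back towards trans. Our second bleach will therefore partly undo the switch in the spot being measured. However, the surrounding ER remains cis-rich, and its lipids diffuse back at least as fast as the reporter. This should shrink the effect rather than create it, provided we image mCherry near 561 nm and keep blue light off the rest of the cell.

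Finally, the first bleach removes some fluorescence, including any immobile reporter in that spot. That can raise the second curve's plateau, so we need a fresh prebleach baseline and a separately fitted mobile fraction. It should change the recovery rate little.

We can reasonably read the result as cis lipids lowering the effective viscosity felt by this reporter. If diffusion scales inversely with viscosity, the drop is roughly 17%, possibly understated by back-switching. It is not an absolute viscosity, since ER geometry and retention also affect recovery. The same sequence without FAAzo4, and reversal with blue light, would confirm the attribution.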